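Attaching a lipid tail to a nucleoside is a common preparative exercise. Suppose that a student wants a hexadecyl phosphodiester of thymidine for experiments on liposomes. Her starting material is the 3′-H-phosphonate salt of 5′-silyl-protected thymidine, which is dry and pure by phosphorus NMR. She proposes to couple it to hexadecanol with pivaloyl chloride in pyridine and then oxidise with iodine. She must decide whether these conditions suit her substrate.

Pyridine causes trouble when an activated phosphorus group occupies the anomeric carbon of a reactive sugar. It can then displace that group to form an N-glycosyl pyridinium salt, which justifies a slower reaction in 2,6-lutidine. Here the phosphorus is on the 3′ oxygen, a non-anomeric position, so the standard conditions are appropriate. The student should couple in dry pyridine for the customary few minutes, confirm conversion by ³¹P NMR, and add iodine in aqueous pyridine. A thiosulfate quench, extraction and chromatography complete the preparation.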